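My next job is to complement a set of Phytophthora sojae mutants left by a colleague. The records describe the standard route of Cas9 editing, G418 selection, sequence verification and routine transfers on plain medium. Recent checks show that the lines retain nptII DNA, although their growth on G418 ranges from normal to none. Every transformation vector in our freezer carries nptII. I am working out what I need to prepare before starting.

The usual first move would be to order another marker, assuming the old nptII will reactivate or silence the new one. That could be wasted effort, because completely silent recipients can be selected on G418 again. My real worry is an almost silent line, which would give plenty of false positives.

First I'll check that nptII didn't replace the target gene. If it did, I need something else, such as oxathiapiprolin.

Otherwise I'll continue drug-free transfers and keep only lines with no growth on 50 μg/ml G418, judged beside wild type and a resistant line. RT-PCR must find no nptII transcript while the actin and resistant controls work. Since the precedent is thin, each recipient must also give zero G418 colonies from no-plasmid protoplasts that regenerate well without drug. Failures get more transfers and a retest.

Then I can add fresh nptII and a construct with synonymously altered guide sites, keeping the dose and control unchanged. I'll trust phenotypes only after single-zoospore purification, genotyping and a stage-matched transcript comparison with wild type.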